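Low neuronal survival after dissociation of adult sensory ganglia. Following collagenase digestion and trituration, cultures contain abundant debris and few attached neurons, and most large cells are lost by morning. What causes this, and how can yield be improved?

The likeliest cause is harsh trituration, usually forced by underdigestion, which tears large neurons first.

1. If ganglia need more than about ten passes, improve digestion. Trim the roots and use fresh collagenase (1 to 2 mg/ml) with dispase (2 to 3 mg/ml) for 45 to 90 minutes at 37°C. Shorten this if they disperse easily but still die.
2. Triturate slowly with fire-polished, BSA-coated pipettes, avoiding bubbles and collecting released cells between rounds.
3. Remove debris through 15% BSA at about 200 g for 10 minutes. Avoid 40 µm strainers, which trap large neurons.
4. Plate in a small drop on poly-D-lysine and laminin, adding medium after one to two hours.

Trypan blue before plating separates dissociation damage from poor attachment. Keep dissection cold and under an hour.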